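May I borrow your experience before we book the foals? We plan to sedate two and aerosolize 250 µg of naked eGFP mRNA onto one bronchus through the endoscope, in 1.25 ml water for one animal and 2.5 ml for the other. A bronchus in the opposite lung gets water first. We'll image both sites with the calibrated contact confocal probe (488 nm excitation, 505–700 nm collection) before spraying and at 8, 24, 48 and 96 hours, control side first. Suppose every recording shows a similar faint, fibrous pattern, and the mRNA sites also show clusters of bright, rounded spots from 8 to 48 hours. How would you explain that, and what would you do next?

My first thought is what else glows under 488 nm light. Airway elastin does, and a 505–700 nm window collects it along with eGFP. But elastin looks fibrous and should be present before spraying and on both sides, which matches the faint pattern in every recording. To explain the spots, native fluorescence would have to become brighter, change shape and do so only at the mRNA sites in both foals. That seems unlikely. The water sites cover spraying and probe contact, and imaging them first limits carryover.

Could the RNA itself attract autofluorescent leukocytes? They are rounded, and water wouldn't control for that. Still, these cells are generally dim unless loaded with pigment or particles, so I'd need a substantial, unusually fluorescent infiltrate to get bright clusters in young foals. Meanwhile, patches of cell-shaped signal appearing by 8 hours and gone by 96 fit uneven aerosol deposition, prompt translation and then decay of the mRNA and protein, with eGFP's half-life being roughly a day.

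I'd read this as transient eGFP expression in airway cells, probably epithelium, over normal elastin background, and I'd go ahead with the foals. Both volumes would have worked, though one animal each can't rank them. Next I'd take brushings or a small biopsy from treated and control sites at around 24 hours, confirming eGFP and cell identity with anti-GFP and cytokeratin staining. I'd sample away from the imaging field or in a follow-up, then move on to the mRNA of interest.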